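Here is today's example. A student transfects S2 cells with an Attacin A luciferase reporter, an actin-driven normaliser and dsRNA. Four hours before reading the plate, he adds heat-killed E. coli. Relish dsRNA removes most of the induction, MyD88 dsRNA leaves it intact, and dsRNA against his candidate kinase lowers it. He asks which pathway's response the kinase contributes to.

You may remember an assay in which Relish misleads us. When Spätzle drives a Drosomycin reporter in S2 cells, induction needs both Dorsal and Relish, even though upstream components such as Imd and Kenny are dispensable. There, Relish cannot be your negative control, and you assign the pathway by silencing upstream. Not every lab sees that pattern, so check it with those knockdowns if you ever run that assay.

Now look at what went into these wells. The stimulus is E. coli and the promoter is Attacin A. This is the standard Imd assay, and Relish is doing its ordinary job. We can read the plate just as the textbook would, with Relish as the control that should block and MyD88 as the one that should not.

So divide reporter by normaliser, and express each ratio as a percentage of the induced control. His kinase is a candidate positive regulator of the Imd response. He can go on to flies, measuring several target genes in infected and uninfected animals.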